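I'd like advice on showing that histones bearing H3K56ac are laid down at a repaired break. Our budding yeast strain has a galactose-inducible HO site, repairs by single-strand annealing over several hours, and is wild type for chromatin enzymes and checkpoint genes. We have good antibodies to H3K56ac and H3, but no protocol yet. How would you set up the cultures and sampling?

You want evidence of an event, and antibodies report only what survives until fixation. When an opposing reaction runs alongside the one of interest, it can cancel the whole signal. In yeast prion work, extra protein may escape from aggregates with no gain in soluble protein, since capture continues throughout.

Your opposing reaction is deacetylation. Straightforward ChIP would understate deposition, perhaps so badly that you'd abandon a correct idea.

Expect little change in H3K56ac per H3 in untreated cells. Sirtuins, presumably Hst3 and Hst4, appear to wipe off the mark promptly, and checkpoint activation won't protect it. Grow two cultures, one with 25 mM nicotinamide from before reassembly to the final harvest. Track repair in both, and sample at short intervals as the product forms, because even the treated signal dies away. Immunoprecipitate H3K56ac and H3 from the same chromatin, and assay about 0.6 kb from the break and at an uncut locus. Plot each locus's ratio against its pre-cut value, looking for a transient rise at the break with nicotinamide only.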